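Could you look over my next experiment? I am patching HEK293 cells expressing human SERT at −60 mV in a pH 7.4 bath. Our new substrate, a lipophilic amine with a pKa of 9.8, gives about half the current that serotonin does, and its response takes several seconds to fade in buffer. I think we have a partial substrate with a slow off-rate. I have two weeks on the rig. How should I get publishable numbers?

Both observations could come from amine diffusing into the cell, inhibiting SERT there, and leaking back during the wash. More recordings under those conditions would repeat the bias.

In week one, start your main dataset in MES-buffered bath at pH 5.5, leaving the pipette at 7.2. That cuts the permeant neutral form about 80-fold. Confirm that serotonin's Km stays near 1 µM. Then give 5-second applications, divide by each cell's response to 10 µM serotonin, and fit I = Imax·C/(Km + C).

Week two decides your kinetic claim, because rebinding can prolong the tail even in acid. Go straight from five to ten times Km into 100 µM cocaine at pH 5.5, exchanging within 100 ms. Do likewise with serotonin, expecting a single exponential near 3 s⁻¹. Your compound may match it completely, meaning release is no slower than the potassium-dependent return. If it still lags, slow release or a slow conformational change becomes plausible.

Experience elsewhere is mixed, so check with tenfold more compound. Further slowing would suggest residual permeation.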